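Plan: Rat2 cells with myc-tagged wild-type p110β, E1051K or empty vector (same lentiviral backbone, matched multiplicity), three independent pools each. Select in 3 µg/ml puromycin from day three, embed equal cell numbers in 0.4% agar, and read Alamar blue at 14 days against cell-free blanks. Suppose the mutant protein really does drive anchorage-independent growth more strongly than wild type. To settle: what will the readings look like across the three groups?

Rat2 fibroblasts grow poorly without attachment, so most empty-vector cells should remain single or form tiny clusters in agar. Those that survive will still reduce some Alamar blue. Extra wild-type p110β may support modest growth, but it remains subject to normal regulation. Cells carrying a more strongly transforming mutant will divide more often, and over 14 days that advantage compounds into a substantial difference in viable cell mass, which the dye approximately reports.

Could the separately transduced pools express different amounts of p110β, enough to disturb that order? To hide the mutant's advantage, wild type would need to be consistently and considerably more abundant. Here the constructs share a backbone and promoter, differ by one amino acid, and are delivered at matched multiplicity under the same selection. Each pool also averages over many integration sites, so one unusually high expresser will not set its level as it would in a clonal line. Three independent pools per group will reveal the remaining variation between transductions. Nothing here suggests that the substitution greatly destabilises the protein, and modest differences in expression should alter the size of the gap without reversing it.

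Selection removes untransduced cells that would dilute the effect, equal seeding gives the groups the same starting point, and the blanks remove the background from agar, medium and dye.

After blank subtraction, the E1051K pools should give clearly the highest readings, reflecting more and larger colonies. Wild type should be lower, either near empty vector or somewhat above it, and empty vector should give a low signal that is still above the blanks. The exact fold differences cannot be predicted, but the expected order is E1051K > wild type ≥ empty vector.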